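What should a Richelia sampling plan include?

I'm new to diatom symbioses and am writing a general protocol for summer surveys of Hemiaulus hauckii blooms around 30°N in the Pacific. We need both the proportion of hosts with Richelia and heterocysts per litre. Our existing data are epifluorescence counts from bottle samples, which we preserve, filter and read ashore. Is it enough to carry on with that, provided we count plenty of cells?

You need to add shipboard microscopy of live, gently crushed cells. Richelia in these H. hauckii blooms can lack the familiar orange glow and show only the same red as the chloroplasts. Add optical interference from a membrane, and an almost fully colonised population can look vacant, however many cells you count. Your existing zeros therefore do not establish absence.

Write the protocol this way.

1. Keep filtering known bottle volumes to obtain each host's concentration. Orange symbionts in Rhizosolenia and H. membranaceus can be read there too, although their visibility says nothing about detection in H. hauckii.
2. Schedule a gentle net haul at every station. Examine it alive, in seawater on glass, without relying on preserved samples as a substitute.
3. Pick H. hauckii from many chains and note the cell number before breaking anything. Apply slight pressure to the coverslip and work the contents apart. Skipping this leaves some symbionts concealed.
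4. Check that your epifluorescence optics transmit red. A trichome with a terminal heterocyst makes its host positive, whether it glows red or orange. Write down the colour and number of heterocysts. Accept negatives only after dispersal, and keep unreadable cells out of the scored total while reporting their number.
5. Compute prevalence = positive hosts ÷ scored hosts. Then compute heterocysts per litre = hosts per litre × prevalence × mean heterocysts per positive host. Host concentration must come from the bottles, since the net provides only ratios.

Base error estimates on differences among chains and hauls, and declare the assumption that the ratios do not vary with depth.

The supporting observations are geographically limited, and it is unknown whether another membrane would solve the problem. View filters, intact cells and crushed cells side by side at your first station and in each new water mass. Where symbionts are orange and all three agree, direct filter counts are sufficient.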